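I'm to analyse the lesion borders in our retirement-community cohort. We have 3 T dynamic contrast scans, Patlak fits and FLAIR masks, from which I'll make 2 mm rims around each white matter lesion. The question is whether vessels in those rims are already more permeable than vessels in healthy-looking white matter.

A steeper rim slope could mean more vessel surface or leakier walls. In older brains, plasma volume (vp) often rises with slope, but labs get different results and both can dip in rims, so I'll check ours.

I'll take reference tissue at matching depth and fit the same within-person model twice, once with vp as a covariate. Since vp measures volume rather than surface, even the adjusted answer won't settle permeability. Both contrasts go into my table beside vp, under the heading of leakage per tissue volume.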